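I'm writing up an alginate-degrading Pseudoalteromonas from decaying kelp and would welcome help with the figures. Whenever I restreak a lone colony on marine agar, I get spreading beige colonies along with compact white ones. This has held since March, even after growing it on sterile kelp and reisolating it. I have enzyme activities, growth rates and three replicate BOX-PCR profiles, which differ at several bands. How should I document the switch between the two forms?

Plates like yours can arise when two different bacteria travel together, probably in small clumps. Each clump grows into one colony, which yields both types when restreaked. Their proportions then vary between cultures, shifting the fingerprint. Growth on kelp need not part them, so you have not yet shown a switch.

Disperse a single colony by vortexing at full speed for five minutes in sodium deoxycholate, using a buffer your marine isolate tolerates. Support for this treatment is slim and comes from root nodules, so run a range of weak concentrations and one tube without detergent. Both types must survive, because a killed partner gives a falsely pure plate.

Dilution-plate and allow at least seven days. Propagate several colonies of each appearance, looking for uniform descendants and repeatable BOX-PCR patterns. Identify them by 16S plus MALDI-TOF or housekeeping genes.

Stable lines that differ genetically need separate descriptions and fresh enzyme and growth measurements. Return to switching if the forms prove genetically matched. For now, your manuscript should call purity unresolved.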